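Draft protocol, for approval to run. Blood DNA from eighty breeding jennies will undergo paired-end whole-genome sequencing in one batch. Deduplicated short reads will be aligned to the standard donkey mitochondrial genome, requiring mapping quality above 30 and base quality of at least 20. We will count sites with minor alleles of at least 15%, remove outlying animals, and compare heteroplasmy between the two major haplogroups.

Comments. The feature defining these groups also determines how well they match the measuring template. Anything that independently raises a score can masquerade as the effect under study. In fly intestines, for instance, a cell-death inhibitor can enlarge stem cells for unknown reasons, and because larger cells are more convoluted, they can seem to have a genetic shape defect.

Here the extra contributor is divergence from the reference. The more distant haplogroup will tend to look more heteroplasmic and lose more animals as outliers.

The draft is therefore not ready. High depth and the listed filters do not prevent the inflation caused by another lineage's reference. Amend it as follows.

1. Use the initial alignment to assign haplogroups, postponing exclusions.
2. Obtain a complete, gap-free reference near each haplogroup's root.
3. Align all samples to each under identical settings, and compare references within haplogroups by a rank test.
4. Take counts from each jenny's own-haplogroup alignment, then compare groups with and without outliers.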